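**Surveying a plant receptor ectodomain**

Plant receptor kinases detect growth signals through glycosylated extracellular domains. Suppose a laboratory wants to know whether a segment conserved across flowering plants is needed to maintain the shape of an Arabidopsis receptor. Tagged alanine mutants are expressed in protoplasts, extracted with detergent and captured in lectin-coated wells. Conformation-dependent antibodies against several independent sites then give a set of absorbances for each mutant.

The customary analysis equates strong absorbance with an intact fold, which overlooks how the antigen was prepared. Extraction and capture may change which epitopes are exposed or which molecules are measured. A sensitive segment can therefore appear almost entirely tolerant.

A claim of tolerance requires a second measurement on membrane-associated receptor. Fix and permeabilize the protoplasts, stain them with the same antibodies, and analyze them by flow cytometry. Mutants that looked normal in the wells must be included, as any missed defects lie among them.

Titrate reagents against wild type first, since excess can conceal partial losses. Percent binding is 100 × (mutant − mock)/(wild type − mock). Omit mutants whose tag signal is below about 40% of wild type. For each assay, count the mutants in which every conformational antibody gives less than 50%, then compare the calls residue by residue and segment by segment.

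Repeat discordant measurements and examine surface delivery or signaling, remembering that lost signaling does not prove misfolding. Evidence for this format effect is limited, so its size must be measured for each receptor.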